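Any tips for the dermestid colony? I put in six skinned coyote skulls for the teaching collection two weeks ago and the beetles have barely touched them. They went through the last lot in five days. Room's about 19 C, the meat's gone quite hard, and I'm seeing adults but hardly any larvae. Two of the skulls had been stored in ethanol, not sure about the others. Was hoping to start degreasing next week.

The meat has most likely dried too hard, and the room is too cool for the colony to breed well. Larvae do most of the cleaning, so with mainly adults you'll see little progress. Ethanol may be adding to it by toughening the tissue, but wouldn't explain all six unless the others were preserved too.

Take the skulls out and soak them in cool water overnight, giving the ethanol pair two or three days separately with daily changes. Trim off thick muscle, remove any remaining brain, eyes and tongue, and drain until the meat feels like soft jerky. Brushing on a little broth or bacon fat helps with unappealing specimens. Check the storage records too, because beetles generally refuse formalin-fixed tissue, and insecticide residues can kill them.

Warm the enclosure to 25 to 28 C with a thermostatically controlled mat, keeping it dark and ventilated at around 50% humidity. Stay below 30 C, and secure the lid, as warm adults may fly. Provide a damp paper towel for drinking and some polystyrene or cotton for pupation, but keep the bedding dry to discourage mites and mould.

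To find out which problem you have, put in a scrap of fresh, untreated meat beside one soaked skull for 48 hours. If only the scrap is eaten, the skull is unpalatable. If both are barely touched, the colony is too weak, so check for mites and dead larvae. The last batch may simply have pupated together, in which case you should see tiny larvae within a week or two and useful numbers in three to five. Return the skulls one or two at a time and freeze the rest.

Degreasing all six next week is unlikely. Buying a thousand or more larvae would speed things up. Otherwise, macerate the stubborn skulls in water at about 35 C for one to two weeks, each in its own mesh bag to catch loose teeth.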